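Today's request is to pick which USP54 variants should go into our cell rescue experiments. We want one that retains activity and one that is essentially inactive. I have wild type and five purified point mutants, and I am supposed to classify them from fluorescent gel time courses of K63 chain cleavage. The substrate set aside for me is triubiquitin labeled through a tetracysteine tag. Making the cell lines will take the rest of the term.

Those chains carry FlAsH, and FlAsH lowers USP54 activity. A weak mutant could look dead, sending us into months of work with the wrong negative control. I cannot assume every variant is affected equally, either. I will remake the substrate with TAMRA–maleimide on a lone C-terminal cysteine of the proximal ubiquitin. Before tuning enzyme amounts, I will check by Coomassie that it disappears as fast as unlabeled triubiquitin under matched conditions. Simply using more enzyme would mask the interference. No variant gets called inactive until it also fails on unlabeled chains.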